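Flow-chamber imaging is meant to measure how many bacteria grip a surface. Gentle flow also leaves settled clumps in place, and these are stained and counted, so a badly defective mutant looks only mildly impaired. A faster flush removes them.

Cell fractionation is meant to measure protein free in the cytosol. A moderate spin leaves tiny vesicles in that fraction, and their cargo inflates the total until a harder spin pellets them. Both methods credit one compartment with its neighbour's contents.

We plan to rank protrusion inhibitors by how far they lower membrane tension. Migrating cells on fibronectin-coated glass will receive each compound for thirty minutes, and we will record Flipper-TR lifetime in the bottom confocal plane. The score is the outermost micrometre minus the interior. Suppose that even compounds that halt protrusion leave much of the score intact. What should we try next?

The score is taken where two compartments meet, and a measurement that cannot separate them adds one to the other.

| Role | Biofilm | Fractionation | Our screen |
|---|---|---|---|
| Wanted | Attached cells | Free protein | Adhered membrane |
| Also counted | Loose clumps | Vesicle cargo | Probably free membrane curving upward |
| Overstated | Attachment | Cytosolic protein | Protrusive tension |

An effective inhibitor could therefore be discarded as weak. Since this neighbour belongs to the cell, it must be subtracted instead of washed away.

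On glass, adhered membrane reads about 0.25 ns below free membrane, and bottom-plane images show a high-lifetime rim, 1–2 µm wide, that persists without actin dynamics. Protrusive tension appears beyond it, as a roughly linear decline over about 10 µm. Bin lifetime by distance to at least that depth. Subtract the profile of shape-matched cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632, and rank compounds by how much they flatten the remaining slope.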